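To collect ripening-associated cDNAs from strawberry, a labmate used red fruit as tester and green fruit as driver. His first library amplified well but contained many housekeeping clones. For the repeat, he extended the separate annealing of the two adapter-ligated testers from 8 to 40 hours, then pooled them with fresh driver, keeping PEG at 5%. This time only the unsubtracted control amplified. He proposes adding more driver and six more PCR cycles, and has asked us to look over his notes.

Neither proposed change addresses the likely cause. After 40 hours, so little tester remained single-stranded that reassociation had all but ceased, and pooling at the same PEG concentration did not revive it. Exponential amplification depends on strands from opposite tubes pairing to give a molecule with both adapters. Driver has no adapters to contribute, and further cycling is an unreliable remedy when there is almost no template.

The longer incubation is worth retaining, but it needs a more forceful second hybridization. He should set up again, anneal separately at 68 °C for 40 to 45 hours, and pool without a denaturation step. He should then increase PEG to 15%, which crowds the surviving strands together. If his pool is 12 µl at 5%, that takes 3 µl of 55% stock. After another 24 hours he can dilute, fill in and amplify.

The best timing for fruit cDNA is uncertain, so he should include a shorter incubation and run both durations with and without the increase. Among the reactions that amplify reliably, he should keep the one that most enriches a known ripening transcript over housekeeping transcripts.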